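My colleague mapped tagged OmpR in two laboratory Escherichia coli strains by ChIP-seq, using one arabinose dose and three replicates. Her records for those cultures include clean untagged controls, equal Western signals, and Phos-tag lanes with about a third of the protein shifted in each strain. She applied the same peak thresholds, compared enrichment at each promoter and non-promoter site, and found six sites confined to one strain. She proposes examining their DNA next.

She should go ahead. Matching protein can mislead when strains differ in phosphorylated fraction, sometimes about fivefold, because either strain may then lose shared peaks. That would justify running both at low and high induction and reading the results against phosphorylation. Reports of this effect are mixed, so it needs checking in one's own strains, and her gels supply that check: both fraction and abundance match.

One dose is therefore reasonable. She can confirm the six absences at a relaxed cutoff, then look for deletions or promoter changes.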